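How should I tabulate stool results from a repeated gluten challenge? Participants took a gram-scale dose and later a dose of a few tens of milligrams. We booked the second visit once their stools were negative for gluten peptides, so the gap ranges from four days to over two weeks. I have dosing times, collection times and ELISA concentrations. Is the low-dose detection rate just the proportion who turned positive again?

That proportion is likely to run high. People can turn positive again with no new gluten, because a gram dose may reappear after several negative days, even a week or more after it was swallowed. A concentration cutoff will not rescue you, since late shedding and fresh small doses give similar readings.

Add two columns showing the time since each dose. Treat the small dose as a possible source from 0.5 to 3 days, and the large one from 0.5 to at least 8 days. Then classify each participant. "Detected" means that a positive fits only the small dose. "Undetected" means that none fits it. If the only positives that fit it also fit the large dose, use "indeterminate, possible carryover", however many negatives came between.

With D detected and I indeterminate among N participants, report both D/N and (D + I)/N. Explain that the indeterminate cases fit the new dose, but delayed excretion cannot be excluded.

Eight days is a poorly established minimum, so repeat the table using fourteen. Your participants with the longest gaps provide the cleanest evidence.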